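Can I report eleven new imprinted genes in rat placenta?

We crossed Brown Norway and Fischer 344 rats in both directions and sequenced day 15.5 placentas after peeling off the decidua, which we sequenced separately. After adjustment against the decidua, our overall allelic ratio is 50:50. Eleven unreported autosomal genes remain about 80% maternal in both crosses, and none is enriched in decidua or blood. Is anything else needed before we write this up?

Yes, you need to know whose cells made those transcripts. Peeling leaves behind the maternal cells that touch invading trophoblast. They express specialized genes but form so little of the decidua that your reference barely registers them. Your adjustment can therefore balance the genome while leaving those genes undercorrected.

When maternal cells provide a fraction f of a biallelic gene's RNA, its maternal share is (1 + f)/2. With 5% contamination and twelvefold higher abundance in the adhering cells than in the whole sample, f is 0.6. That gives 80% maternal reads in either cross.

I would work through the following steps, of which the last two matter most.

1. Score each gene as the Brown Norway share when inherited maternally minus its share when inherited paternally.
2. Divide expression in genotype-matched decidua by placental expression to get r. Estimate contamination c from expected biallelic genes, whose scores approximate c × r, then subtract c × r throughout.
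3. Keep significant, replicated absolute scores of at least 0.4. Drop genes with r above 3 and novel blood-enriched genes. Retest new maternal calls with your highest c and a cutoff such as 0.7.
4. Compare the survivors with validated imprinted genes. An overwhelmingly maternal list with little nearby parent-specific methylation is suspicious, although some imprinting needs no methylation.
5. Map the transcripts by in situ hybridization or spatial single-cell data. Signal in maternal cells beside trophoblast makes the bulk ratio uninterpretable, even if trophoblast is positive too.
6. Measure fetal alleles directly in cultured trophoblast, in cells of verified fetal genotype, or after embryo transfer into genetically distinguishable dams.

Meanwhile, leave all eleven out of your imprinting analyses. Some could be imprinted, but for now say that the tissue is maternally biased, that interface cells or imprinting could explain this, and that allelic usage in trophoblast is unresolved.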